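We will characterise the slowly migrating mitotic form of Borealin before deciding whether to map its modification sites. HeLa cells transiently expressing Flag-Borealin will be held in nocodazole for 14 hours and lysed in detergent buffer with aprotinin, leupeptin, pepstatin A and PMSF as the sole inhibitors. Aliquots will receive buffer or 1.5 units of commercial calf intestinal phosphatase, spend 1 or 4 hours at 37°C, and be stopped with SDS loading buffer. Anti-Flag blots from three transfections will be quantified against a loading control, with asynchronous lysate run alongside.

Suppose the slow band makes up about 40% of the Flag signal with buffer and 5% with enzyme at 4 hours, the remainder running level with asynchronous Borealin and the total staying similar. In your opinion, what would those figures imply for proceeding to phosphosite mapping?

The slow band falls from 40% to 5%, so nearly nine tenths of it disappears with enzyme, while the fast band gains a corresponding amount. Interpreting this depends on how the added phosphatase compares with other activities in the tube.

Endogenous phosphatases are uninhibited and have four hours at 37°C in which to act. They would spoil the comparison if they erased the shift in both aliquots, but the buffer sample still holds 40%. They may have reduced the starting fraction, yet they cannot account for the difference between matched tubes.

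Enzyme capacity is also adequate. By the usual definition, 1.5 units hydrolyses about 1.5 µmol of small substrate per minute, whereas an aliquot containing tens of micrograms of protein carries roughly a nanomole or less of protein-bound phosphate, plus perhaps some nanomoles in nucleotides. Even a thousandfold slower rate on protein would leave ample capacity over 240 minutes. The residual 5% could reflect poorly accessible sites and does not undermine the result.

Proteolysis, including contamination of the enzyme preparation, could also remove an upper band. However, it would have to trim that form to precisely the mobility of asynchronous Borealin, preserve the Flag epitope and spare the total signal, despite four protease inhibitors. That is much less plausible than dephosphorylation.

The figures therefore indicate that the mitotic shift depends largely on phosphorylation, and they justify proceeding to site mapping. Flag-Borealin should be purified from nocodazole-arrested cells with phosphatase inhibitors added and without the warm incubation, using asynchronous or phosphatase-treated material for comparison. The 40% describes the shifted fraction surviving incubation and does not give the occupancy of any particular site. Since some phosphates cause no shift, mutating the mapped candidates will establish which ones produce the slow band.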